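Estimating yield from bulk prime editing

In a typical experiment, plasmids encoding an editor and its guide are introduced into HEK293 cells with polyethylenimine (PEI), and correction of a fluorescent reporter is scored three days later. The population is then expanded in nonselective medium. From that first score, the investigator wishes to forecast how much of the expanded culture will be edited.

Inheritance suggests that the percentage should climb and then level off. In practice, plan for it to decline after about 72 hours. Editing favors cells that receive large doses of transfection mixture, and those cells probably die or divide late. A lag of d doublings reduces a fraction p to p/[p + (1 − p)2^d], so a single doubling takes 10% to about 5%.

Support for this pattern is narrow, and it does not extend to every cell type or reagent. Sample at three-day intervals until the value settles, and forecast from there. Before attributing any loss to the edit, combine equal numbers of sorted, rested positive and negative cells. If their ratio holds for twelve days while the original culture declines, delivery is the likely culprit.

Low-toxicity reagents lessen the loss without abolishing it. Alternatively, integrate a selectable editor and maintain selection. Replace its CMV promoter with CAG, since integrated CMV constructs can edit less well than transient transfection. When a selected pool edits poorly, examine editor expression first and the guide second.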